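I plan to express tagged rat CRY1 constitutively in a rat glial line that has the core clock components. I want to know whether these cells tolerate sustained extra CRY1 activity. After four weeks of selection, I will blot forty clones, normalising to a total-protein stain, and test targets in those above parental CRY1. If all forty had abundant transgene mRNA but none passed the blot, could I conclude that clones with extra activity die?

Most people would first suspect promoter silencing, but abundant transgene mRNA would rule that out.

My concern is that only candidates passing one measurement ever reach the informative test. If some true positives score low, such a design hides them, and their absence looks like a finding. Screens of bacterial extracts for nucleotide-binding proteins have this weakness. Real binders can miss the threshold, probably because of background binding, and follow-up confined to hits never finds them.

Your blot is that threshold, and you might report lethality while the very cells you want are growing in your incubator. In human cancer cells, stable expression can give over tenfold more CRY1 mRNA and stronger target repression, yet less total protein than the parent. CRY1 probably lowers its own level by repressing its native gene and the PER proteins that guard it. The evidence is narrow, so for glia this needs checking.

You couldn't draw that conclusion. Remove the requirement for increased total CRY1, even as a preliminary cut. Use a tag antibody to identify every clone with full-length protein, faint ones included, and measure Dbp mRNA in them all against matched parental and empty-vector cultures. Reproducible repression in several independent, growing clones would show that these cells tolerate extra activity, however little CRY1 they contain.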